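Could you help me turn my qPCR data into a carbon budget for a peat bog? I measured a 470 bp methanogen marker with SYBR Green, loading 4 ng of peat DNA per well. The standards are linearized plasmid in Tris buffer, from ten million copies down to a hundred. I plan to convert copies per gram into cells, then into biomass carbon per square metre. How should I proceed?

Secure the counts first. With long amplicons, DNA-poor standards can amplify worse than DNA-rich extracts, inflating your biomass severalfold despite a respectable standard curve. Repeat the plate with non-target DNA, such as salmon sperm DNA, at 0.05 ng/µL final in the master mix for every well. Then fit each well's baseline-corrected log10 fluorescence against cycle over four to six exponential cycles. Efficiency is 100 × (10^slope − 1) percent. The benefit varies between mixes, so convert to carbon only after plasmid and peat efficiencies agree.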